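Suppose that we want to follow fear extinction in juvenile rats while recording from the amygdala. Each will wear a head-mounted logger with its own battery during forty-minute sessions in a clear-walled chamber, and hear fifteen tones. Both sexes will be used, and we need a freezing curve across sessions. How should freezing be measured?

Any method will read fear from stillness in a small animal carrying equipment. Where a burden encourages motionless rest, stillness acquires a second meaning, and neither software nor an observer may be able to tell which applies.

Adult male mice can prop wireless devices against the floor or wall, nose down or head tilted, probably because of the load, and this can make freezing unscorable. The evidence is slight, and for young rats it is only a suspicion. If they do likewise, rest would inflate the curve and extinction would seem too slow.

We therefore establish scorability before choosing a scorer. Film habituated, unconditioned juveniles for forty minutes with and without the logger, including a side view. If posture and movement are normal, calibrate a motion threshold. If the logger brings propping or immobility beyond daily variation, reduce the load and retest. If ambiguous bouts remain frequent, take the curve from separate, logger-free rats given the same protocol.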